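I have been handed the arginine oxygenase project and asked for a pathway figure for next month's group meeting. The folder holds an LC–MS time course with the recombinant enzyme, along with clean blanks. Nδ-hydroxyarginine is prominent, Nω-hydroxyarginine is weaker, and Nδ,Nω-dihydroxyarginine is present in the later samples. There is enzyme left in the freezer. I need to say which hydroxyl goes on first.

Dihydroxyarginine can fall back to monohydroxyarginine with no enzyme present. My weak Nω peak could therefore be final product that has lost its Nδ hydroxyl. Those blanks are no reassurance, since they never held anything that could decay this way.

What I need most is to watch one sample age. I'll repeat the reaction, quench, remove protein, add an internal standard and inject immediately. The same supernatant will sit on my bench for reinjection that evening, the next day and a week later. The isomers may coelute, so I'll distinguish them by MS/MS fragments verified with standards.

If Nω climbs while the dihydroxy compound drops, it has a nonenzymatic source. That wouldn't exclude some direct formation, which nitric oxide synthase manages, and the precedent for reversion is slim. I'll also offer the enzyme each isomer and see whether Nω lags behind dihydroxyarginine at early times.

If everything agrees, my figure will run from arginine through Nδ-hydroxyarginine to dihydroxyarginine, with a dashed arrow to Nω marked as proposed breakdown.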